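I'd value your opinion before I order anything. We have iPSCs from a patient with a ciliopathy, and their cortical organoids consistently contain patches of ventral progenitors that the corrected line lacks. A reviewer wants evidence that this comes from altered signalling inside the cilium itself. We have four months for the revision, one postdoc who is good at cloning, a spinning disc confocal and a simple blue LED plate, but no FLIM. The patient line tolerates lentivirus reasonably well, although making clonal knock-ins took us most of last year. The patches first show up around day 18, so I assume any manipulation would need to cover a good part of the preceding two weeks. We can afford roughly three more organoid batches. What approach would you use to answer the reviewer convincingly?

I would lead with imaging of the endogenous ciliary defect, supported by rescue with lentiviral cilium-targeted bPAC. Ventral patches suggest excess Hedgehog output, which cAMP should oppose. However, over two weeks, strongly expressed cytosolic bPAC can also dorsalise organoids, possibly through spillover, so don't stake the revision on that control staying negative. Ciliary rescue alone shows only sufficiency and could bypass the defect. You need neither knock-ins nor FLIM.

1. In month one, stain patient and corrected progenitors for SMO, GPR161, GLI2 and ARL13B, with and without SAG, and measure GLI1 and GLI3 processing. Do this before ordering constructs, because absent cilia or failed protein import would undermine the plan. Also pilot continuous 500 nM forskolin. If it suppresses ventral markers, expect cytosolic bPAC to do so too.
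2. Make fluorescently tagged ciliary, cytosolic and catalytically inactive ciliary bPAC. Use F198Y for the active constructs, since wild-type bPAC can dorsalise in darkness. ARL13B targets well but can lengthen cilia, and the NPHP3 N-terminus is an alternative. Use EF1α or CAG with an anti-silencing element, and sort pools for modest expression.
3. In month two, confirm localisation and titrate light in 2D, starting with 100 ms pulses at 470 nm every two minutes, as longer pulses can impair viability. Look for a dose where only ciliary bPAC lowers GLI1, and check that it holds for two weeks without heating. There may be none.
4. Use the first organoid batch to compare days 4 to 18 with a shorter window and recheck specificity, then run the other two in parallel or overlapping to confirm. Include each construct in light and dark, plus untransduced patient and corrected lines, with about 10 organoids per condition.
5. At days 20 to 25, score NKX2.1, GSX2 and PAX6 area blind, inside and outside FOXG1-positive tissue, since patches may be hypothalamus-like. Claim specificity only if the light effect differs between constructs. Check transgene expression too, because silenced regions could retain patches.

Include a vismodegib arm at about 1 µM. Rescue would show SMO dependence, whereas resistance would suggest a downstream defect, such as poor GLI3 repressor formation, which bPAC may not correct either.

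If targeting fails or no dose separates the constructs by week eight, switch to re-expressing the wild-type protein versus a version defective in ciliary localisation, if one is known. Clone these in month one to be ready. Otherwise, submit the imaging and pharmacology with a narrower claim.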